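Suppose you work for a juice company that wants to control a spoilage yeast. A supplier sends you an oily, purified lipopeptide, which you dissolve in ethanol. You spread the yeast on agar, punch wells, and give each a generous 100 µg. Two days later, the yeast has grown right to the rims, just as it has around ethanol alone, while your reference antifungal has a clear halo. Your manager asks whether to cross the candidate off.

You cannot say yet. You might expect excess material to saturate the agar and hold the halo at its maximum. Yet a hydrophobic peptide's halo can peak at a small dose and vanish at ten times that amount. Nobody knows why, and the evidence is too narrow to say whether it happens with yeast, so check. From the same stock, load 0.05, 0.5, 5, 50 and 100 µg in equal volumes. If anything inhibits, work outward in twofold steps, and report the lowest active, best and highest active doses.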